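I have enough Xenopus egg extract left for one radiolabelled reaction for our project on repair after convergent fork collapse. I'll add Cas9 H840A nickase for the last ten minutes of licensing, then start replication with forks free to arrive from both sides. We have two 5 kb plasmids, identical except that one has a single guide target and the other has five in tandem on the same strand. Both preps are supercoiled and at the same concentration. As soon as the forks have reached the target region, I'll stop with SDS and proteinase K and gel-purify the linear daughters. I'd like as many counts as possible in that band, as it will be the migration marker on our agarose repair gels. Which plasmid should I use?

Each plasmid can give me at most one linear daughter. All the nicks lie on one parental strand, so converging forks should break the daughter made from that strand and leave its sister circular. Five targets cannot multiply the product, and what matters is the fraction of plasmids still nicked when the forks arrive.

With purified DNA in buffer, one target would be plenty, because a nick stays a nick. Here the enzyme has ten minutes before initiation to find a site on DNA that is acquiring nucleosomes, in an extract rich in ligase. Bound Cas9 should prevent sealing while it holds the R-loop open, but if it is displaced, the nick can close quickly. A single site that is missed or resealed gives two circular daughters and no useful counts. Five sites give several chances for at least one nick to remain.

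Could the array cost more than it gains? Nearby nicks on opposite strands would break the plasmid before replication, but these share a strand, so the other holds it together. Residual cutting of that other strand by H840A should be minor over this interval. Five bound Cas9 molecules might delay the forks and leave branched intermediates, which is my main reservation given the early stop. However, each fork need only reach the first nick on its side to release an end, so neither should have to cross the whole array.

The DNA between the outermost nicks may be missing from the linear product. For closely spaced targets, that is roughly 100 to 150 base pairs out of 5,000, which costs little label and barely shifts an agarose marker. Resection and end joining would erode the band with either plasmid, and the prompt stop limits both. SDS and proteinase K should remove any Cas9 that could retard migration.

I would use the five-target plasmid, keeping guide-loaded nickase in excess over the total number of sites. I am fairly confident it will give more counts, although the gain will be small if a single site already stays efficiently nicked.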